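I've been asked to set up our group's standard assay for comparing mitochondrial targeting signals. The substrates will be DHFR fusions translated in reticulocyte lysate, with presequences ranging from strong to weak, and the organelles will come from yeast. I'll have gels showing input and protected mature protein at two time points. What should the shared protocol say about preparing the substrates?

My instinct is to write in ammonium sulfate precipitation and 8 M urea for everything, since uniform handling sounds fair. But the effect isn't uniform. That treatment cuts import with the strong Oxa1 and Su9 presequences and improves it with the weak Atp5 one, enough to make Oxa1 lose its edge over Atp5. I would be building an assay that conceals what it's supposed to measure. The reason for the drop isn't settled, and I can't predict how other presequences would move.

So every construct stays in its lysate, even a faint one that might benefit. Lysate goes in last, onto prewarmed, energized mitochondria from a strain with Tom70 and Tom71. Each construct gets an input lane, proteinase K digestion and a control without membrane potential.

Someone will eventually want yield alone. They can split a translation, run equal treated and untreated inputs together at their own time and temperature, and denature if more protected mature protein results. For comparisons, the protocol will say to add all precursors untreated.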